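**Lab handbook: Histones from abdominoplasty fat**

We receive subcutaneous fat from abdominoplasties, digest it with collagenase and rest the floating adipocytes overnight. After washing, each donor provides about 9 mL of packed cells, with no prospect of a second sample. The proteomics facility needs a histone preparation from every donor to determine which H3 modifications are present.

1. Drain the cells and add 0.33 M sulfuric acid **without isolating nuclei**. Preparing adipocyte nuclei can cost half or more of the yield. It also offers little cleanup, since these cells are mostly fat and acid precipitates most nonbasic proteins. Try one packed-cell volume, as no ratio is established.
2. Give five Dounce strokes immediately, so that acid reaches the chromatin.
3. Spin for 10 minutes at 250 × g to float the oil, and remove it.
4. Resuspend the pellet in its aqueous supernatant, because both may hold histones, and transfer to a clean tube.
5. Rotate for 2 hours at 4°C to dissolve the histones.
6. Clear debris at 100,000 × g for 60 minutes at 4°C.
7. Precipitate the supernatant with 25% trichloroacetic acid to collect roughly 100 µg of protein, about two-thirds histone by staining.

Support for this procedure comes from one laboratory. Confirm your acid volume by immunoblotting H3 and H2B in equal cell equivalents of extract and whole cells.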